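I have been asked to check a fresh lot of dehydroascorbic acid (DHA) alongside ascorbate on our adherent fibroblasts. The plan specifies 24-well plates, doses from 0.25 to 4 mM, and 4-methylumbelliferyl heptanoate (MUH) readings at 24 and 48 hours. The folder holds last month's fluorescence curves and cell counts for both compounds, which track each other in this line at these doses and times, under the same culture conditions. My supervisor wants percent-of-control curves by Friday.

A hasty report could call DHA harmless when the treated wells actually held fewer cells. MUH measures the total esterase activity in a well, so it represents cell number only while activity per cell holds steady. In some glioblastoma cells, DHA can reduce cell number and barely move the fluorescence. That would worry me if nobody had compared the signal with counts under DHA treatment, or if they had done so only for ascorbate.

Our folder already contains that comparison for DHA itself, in these fibroblasts, across the doses and times I will use. Fluorescence follows cell number here. I can use MUH alone, and my plan is the ordinary one.

1. I will seed one plate for each time point at our established density, which keeps untreated wells in the linear range.
2. I will prepare both compounds fresh and dose replicate wells. Each plate will also have untreated wells, cell-free blanks and a detergent control.
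3. At each endpoint, I will wash with PBS and add 100 µg/mL MUH in medium without serum or phenol red.
4. I will incubate at 37 °C for our usual interval of no more than an hour, keeping it identical between plates.
5. I will read fluorescence at 355 nm excitation and 460 nm emission, then check that replicates agree and that detergent has removed most of the signal.
6. I will calculate 100 × (treated − blank) / (untreated − blank), using each plate's own controls, and plot the mean and spread against dose.

If a curve falls, I will report fewer viable cells relative to control, without deciding between death and slower growth. If it stays level, I will report no detectable effect in this line over the tested range. Those curves are all I need for Friday.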